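Treatments aimed at a whole population often miss some members, which carry on unchanged. In zebrafish embryos engineered so that heat and a drug start the editing of DNA tags, one warm pulse leaves most tags unaltered, probably because few cells respond each time. Many pulses do much better.

In adult mice, DNA driven electrically from a brain cavity labels hardly any of the stem cells that form spheres in culture. The route probably favours the cavity's lining, and waiting weeks doesn't help. Neither method's reach can be taken on trust.

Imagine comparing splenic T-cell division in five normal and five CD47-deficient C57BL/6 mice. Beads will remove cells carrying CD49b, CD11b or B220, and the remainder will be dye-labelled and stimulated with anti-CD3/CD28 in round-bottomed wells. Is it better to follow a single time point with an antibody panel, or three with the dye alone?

The beads have limited reach too. They should remove natural killer (NK) cells, but immature ones lack all three markers. As in the brain, persistence won't help. These cells are more abundant without CD47, and divide in the cultures, the deficient ones most. Dye alone would record their divisions as T-cell divisions at every time point.

Choose the panel. Stain both groups for viability, CD3, CD4, CD8 and the NK marker NK1.1 straight after isolation, and use CD3 purity to equalise T-cell numbers. Repeat the stain at harvest, counting divisions only among CD4- or CD8-positive cells without NK1.1.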